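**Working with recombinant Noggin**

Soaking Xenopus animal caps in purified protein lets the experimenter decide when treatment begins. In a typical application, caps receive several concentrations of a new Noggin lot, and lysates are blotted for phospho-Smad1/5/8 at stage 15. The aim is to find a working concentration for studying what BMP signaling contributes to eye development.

The upper limit should be set by phospho-Smad2. Noggin can reduce Activin/Nodal signaling in caps, as can truncated type II BMP receptor, which may do so well before BMP blockade is complete. Since combined inhibition encourages retinal fate, choosing whichever concentration erases the BMP band risks overstating BMP's role.

Prepare a descending series, with untreated caps and a 100 µM SB431542 control. Lyse with phosphatase inhibitors and load 20–75 µg of protein. Probe both phospho-Smads, check that total Smads are constant, and calculate each phospho-Smad/loading ratio as a fraction of the untreated ratio. Among concentrations that leave phospho-Smad2 within the untreated spread, adopt the one that lowers phospho-Smad1/5/8 furthest. A selective concentration may not exist. In that event, use another reagent or describe both pathways as inhibited.

Published experience is uneven, so establish the pattern yourself, ideally in three clutches. Nor should the retinal benefit be assumed outside frog caps. Continuous dual inhibition can repress eye-field genes in adherent human embryonic stem cells, so first compare retinal differentiation with and without an Activin/Nodal inhibitor.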